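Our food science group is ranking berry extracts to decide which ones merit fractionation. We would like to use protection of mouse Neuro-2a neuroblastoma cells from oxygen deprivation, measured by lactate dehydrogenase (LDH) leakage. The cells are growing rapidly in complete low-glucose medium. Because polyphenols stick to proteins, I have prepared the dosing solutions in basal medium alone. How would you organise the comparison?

Remake the solutions with 10% fetal calf serum, even though some polyphenol will bind. With glucose available, taking serum away may remove the damage against which you hope to rank extracts. The likely cause is a fall in protein synthesis, which spares ATP.

This is known from one human line and may not transfer to mouse cells. Findings vary, and certain non-neuronal tumour lines fare worse with less serum. Begin by testing your cells with and without it, under both normoxia and hypoxia, for one, two and three days. Pick conditions that injure them clearly but incompletely.

For the ranking, hold complete medium under 95% N₂/5% CO₂ for roughly 15 hours, add extract or vehicle, and feed unstarved cultures immediately before exposure. Give every treatment a cell-free blank containing its extract and its own Triton maximum. Percent leakage equals 100 × (sample − blank)/(maximum − blank).

Use 5 µg/mL cycloheximide to demonstrate rescue. Before fractionating a winner, assay protein synthesis, because an extract that merely slows translation could top your ranking.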